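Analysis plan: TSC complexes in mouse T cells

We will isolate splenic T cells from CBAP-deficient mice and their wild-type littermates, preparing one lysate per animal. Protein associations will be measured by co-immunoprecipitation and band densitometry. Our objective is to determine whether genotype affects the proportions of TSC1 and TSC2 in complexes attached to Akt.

The primary outcome will be TSC1/TSC2 in pan-Akt immunoprecipitates. We chose this bait because human Jurkat cells lacking CBAP gain Akt-bound TSC1 while their subunit pulldowns look unchanged. That advantage is unproven in mouse T cells, so we will start with Akt, confirm recovery above IgG, and run a TSC2 pulldown alongside where material permits.

Each eluate will be probed for Akt, TSC2 and TSC1. Loss of both subunits together will count as reduced binding. A shifted ratio with stable TSC2/Akt will count as altered composition, whatever the TSC2 pulldown shows.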